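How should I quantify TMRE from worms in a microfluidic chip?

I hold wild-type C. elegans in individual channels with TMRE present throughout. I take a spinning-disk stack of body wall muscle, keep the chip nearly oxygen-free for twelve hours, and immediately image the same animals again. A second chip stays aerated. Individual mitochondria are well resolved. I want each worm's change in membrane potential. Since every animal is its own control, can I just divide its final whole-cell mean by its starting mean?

Best answer: Only your second image follows prolonged hypoxia, so it can contain stained objects that the first largely lacks. Hypoxia causes mitochondrial protein aggregates, including in wild-type animals, and TMRE labels them as puncta. Pairing cannot cancel something present at just one time point. If puncta covered a tenth of your mask at triple brightness, the final mean would be inflated by 20%, which could erase a real drop.

Remove them before taking the ratio. Subtract background measured in unstained worms on a chip, and outline all mitochondria, however faint, in unsaturated single planes. Tune a spot detector for size, roundness and local contrast against blinded annotations, then use it unchanged for both times and chips. Grow each spot by roughly one optical resolution width and cut it out. Calculate each worm's ratio from the medians of the surviving pixels, and normalize to the aerated chip. List puncta per field and the fraction of area removed as separate outcomes.

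This correction still needs validating on your setup. Compare ratios with and without it, confirm that FCCP abolishes the retained signal, and test an aggregate reporter strain, because polarized fragments can fool the detector.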